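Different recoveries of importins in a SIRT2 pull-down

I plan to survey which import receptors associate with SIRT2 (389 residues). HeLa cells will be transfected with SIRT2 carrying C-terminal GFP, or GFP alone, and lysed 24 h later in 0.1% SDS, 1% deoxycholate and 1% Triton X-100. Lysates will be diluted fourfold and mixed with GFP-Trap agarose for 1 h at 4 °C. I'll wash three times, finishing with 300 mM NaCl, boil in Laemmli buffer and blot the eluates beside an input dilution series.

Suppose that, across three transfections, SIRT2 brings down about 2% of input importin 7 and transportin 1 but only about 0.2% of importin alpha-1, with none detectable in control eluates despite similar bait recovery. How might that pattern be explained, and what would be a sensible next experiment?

I'll start with the amounts. A few micrograms of a roughly 70 kDa fusion is some tens of picomoles, and each receptor in a dish of HeLa cells is plausibly of a similar order. Recovering 2% would then occupy only a small part of the bait, so I doubt the receptors are competing for exhausted sites. Since each is measured against its own input series, antibody sensitivity largely cancels, although tenfold greater fractional recovery need not mean tenfold more molecules.

My main concern is survival during handling. Dilution leaves 0.025% SDS and 0.25% each of deoxycholate and Triton, followed by a salty wash. Over roughly ten minutes of washing, a complex with a ten-minute half-life keeps 50%, whereas one with a half-life of a little over two minutes keeps about 5%. A fourfold difference in off-rate could therefore produce the whole gap. Importin alpha also needs importin beta to relieve its autoinhibition, so its cargo complex has an additional way to fall apart, whereas importin 7 and transportin 1 can bind cargo directly.

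I also wonder about association after lysis, when compartments mix and the Ran gradient disappears. An hour is ample for that. The clean GFP control argues against binding to the tag or resin, but cannot tell me whether SIRT2 is held as a transport cargo.

I would read the pattern as SIRT2-dependent association with all three, with importin 7 and transportin 1 the best candidates and importin alpha-1 binding more weakly, transiently or indirectly. It does not rank their contributions to import. Next I would split a mild lysate, add RanQ69L-GTP or a Ran-GDP control, and compare 150 and 300 mM washes, also blotting for importin beta. Release by Ran-GTP would support cargo-like binding. I would then test receptor knockdowns for slower nuclear accumulation of SIRT2 after blocking its export with leptomycin B.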